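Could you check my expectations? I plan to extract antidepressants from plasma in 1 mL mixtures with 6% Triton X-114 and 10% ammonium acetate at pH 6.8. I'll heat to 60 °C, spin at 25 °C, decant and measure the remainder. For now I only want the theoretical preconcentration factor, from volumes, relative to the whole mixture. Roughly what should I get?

Most people would worry about detergent suppressing the mass spectrometer's signal, but a ratio of volumes doesn't involve that signal.

More relevant is that you equate what's left with a single phase. If another material lingers, it gets counted too, which here would raise the volume and depress your factor. That requires liquid that pouring can't reach. At 20–30% ammonium acetate, there can be a whole aqueous layer underneath the surfactant, and it has to come out by microsyringe.

At your 10%, with that pH and those temperatures, plasma gives two layers with the surfactant on the bottom, so the remainder is the phase you want. Decant and measure as planned. Expect around 100 µL, giving a factor of about ten before any dilution with solvent.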